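An average can hide a large change if its ingredients don't move together. Two things I've been reading make the point.

Kidney cells lacking the protein Rac1 have too much activity of the contraction regulator RhoA just before division. An extract of an ordinary culture can still look normal, because most of its cells are at other stages and water down the excess.

Neurons driven by alternating current can fire at two opposite points of each cycle. The standard score averages spike timings as arrows on a clock face, so the two clusters cancel and a tightly driven cell seems indifferent. In both cases, pooling pushes a real effect toward zero.

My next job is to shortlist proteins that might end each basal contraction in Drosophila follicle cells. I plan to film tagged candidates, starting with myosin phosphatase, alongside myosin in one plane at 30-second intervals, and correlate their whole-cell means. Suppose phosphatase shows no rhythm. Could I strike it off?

A cell mean is another pool, this time of pixels. The myosin patch is a minority, like the cells about to divide. Worse, if it draws protein from its surroundings, they dim as it brightens, and oppose it like the second cluster of spikes. I'd be rejecting a candidate on a flatness created by my mask.

So I couldn't strike it off. Phosphatase in these cells is known to move toward accumulating myosin while its overall basal amount holds nearly steady. I'll register each cell on its centroid, average myosin over time, and fix a small square on the brightest medial patch. Then I'll set that square's phosphatase trace against the whole-cell one, looking for a local rhythm trailing myosin by about a minute.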